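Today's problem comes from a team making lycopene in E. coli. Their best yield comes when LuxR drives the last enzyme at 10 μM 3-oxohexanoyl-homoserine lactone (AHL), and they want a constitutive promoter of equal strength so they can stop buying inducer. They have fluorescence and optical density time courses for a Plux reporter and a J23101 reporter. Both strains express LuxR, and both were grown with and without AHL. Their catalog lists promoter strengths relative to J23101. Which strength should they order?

You probably want to divide one AHL-treated culture by the other. But LuxR and AHL together can repress J23101, so your denominator must come from the culture without AHL.

Think about what happens otherwise. If the reference loses a fraction r of its activity, your ratio grows by 1/(1 − r). At doses this high, the error could be severalfold, and the team would order a promoter that is far too strong. The repression is promoter-specific, so dividing won't cancel it.

First, confirm that the two reporters share their backbone, fluorescent protein, ribosome binding site and promoter–reporter junction. Ideally, the same LuxR cassette sits in the same place, because its burden alone can lower expression.

Second, choose the J23101 wells that received only solvent. If these cells made their own AHL, you would need a reference without LuxR and a separate measurement of the cassette's burden.

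Third, subtract the backgrounds from fluorescence F and optical density OD. Calculate S = (dF/dt)/OD and average it over exponential growth.

Fourth, divide S for Plux at 10 μM by S for the solvent reference. That gives the strength to order, in Relative Promoter Units. Keep that denominator for any other dose, and record that it had LuxR but no AHL.

Finally, check the effect yourselves, because the evidence is thin and the mechanism is unknown. Grow J23101 with and without LuxR, each with and without AHL, and do likewise for PlacIQ. In the LuxR strain, r = 1 − S(with AHL)/S(without AHL). A drop that needs both components and spares PlacIQ indicates specific repression. If both promoters fall, suspect a global effect. Healthy growth rules out neither repression nor burden.

So keep those AHL-treated reference wells as a diagnostic, and choose your promoter using the untreated ones.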